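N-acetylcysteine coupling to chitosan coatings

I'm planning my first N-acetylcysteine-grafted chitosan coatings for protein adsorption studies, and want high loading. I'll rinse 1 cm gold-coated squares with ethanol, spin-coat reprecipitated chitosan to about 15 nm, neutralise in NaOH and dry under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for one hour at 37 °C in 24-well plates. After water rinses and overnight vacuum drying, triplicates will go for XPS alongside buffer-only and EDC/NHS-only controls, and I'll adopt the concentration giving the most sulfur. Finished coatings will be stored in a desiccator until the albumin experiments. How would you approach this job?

Our selection rule rewards sulfur within roughly the top 5–10 nm of the dried sample, however it got there. We want N-acetylcysteine joined to chitosan through an amide, so let's imagine that no amide formed and see whether sulfur could still rise with concentration.

MES contains sulfur and can remain as a counterion to protonated chitosan. However, the planned controls contain MES too, and its sulfonate appears near 168 eV, well away from thiol near 163.5–164 eV, so we can recognise it. Reagent shortage is not an obvious problem either, since 20 mg/mL is roughly 0.12 M against 0.2 M EDC. Film loss at pH 6.5 should show as stronger gold and weaker nitrogen signals in the controls.

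The substrate is more troublesome. A 15 nm chitosan film swells in water, allowing a small thiol to reach the gold and bind strongly enough to survive rinsing. An intact dry film would hide most of that buried sulfur, but thin patches would expose it, and thiol binding could itself displace chitosan from the metal. N-acetylcysteine could also remain ionically bound within the film after water rinses. Both routes could increase with concentration, and neither control would reveal them because neither contains the thiol. The sample with the most sulfur could therefore be a damaged or poorly grafted coating.

I would run the series with two changes. First, we add N-acetylcysteine without EDC/NHS at matching concentrations and pH, to show what remains without coupling. Second, we choose the concentration from high-resolution sulfur spectra, using the component near 164 eV in excess of that control, and rejecting conditions with substantial gold-bound thiolate near 162 eV or a marked rise in gold signal. I am confident that total sulfur alone cannot establish grafting, though less sure how much these other sources will distort the ranking.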